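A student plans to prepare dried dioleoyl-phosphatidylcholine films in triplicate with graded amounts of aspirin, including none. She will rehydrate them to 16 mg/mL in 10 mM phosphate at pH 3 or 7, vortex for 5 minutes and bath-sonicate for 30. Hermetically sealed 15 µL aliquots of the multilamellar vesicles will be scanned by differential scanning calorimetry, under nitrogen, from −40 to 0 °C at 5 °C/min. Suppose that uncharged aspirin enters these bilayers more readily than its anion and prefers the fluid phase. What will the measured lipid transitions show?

On heating, hydrated dioleoyl-phosphatidylcholine passes from the gel to the fluid phase, giving an endothermic peak at roughly −20 to −17 °C. A solute that prefers the fluid phase stabilises it relative to the gel and lowers the melting temperature, much as a solute lowers the freezing point of water. It also broadens the peak, because the solute's concentration in the fluid lipid changes as melting proceeds.

Aspirin has a pKa of about 3.5. Roughly three quarters of it is uncharged when the vesicles are prepared at pH 3, whereas almost all is anionic at pH 7. For the same amount added, more will therefore enter the bilayers at pH 3.

Could cooling to −40 °C and reheating alter the vesicles enough to obscure this? Freezing can fuse vesicles and draw water from between their layers, and the scan rate slightly affects peak position and width. However, chain melting is reversible and depends mainly on local packing, with little sensitivity to the size of multilamellar vesicles. Every sample also goes through the same temperature programme, including the aspirin-free controls at each pH. Thermal history should therefore contribute a largely shared offset, which drops out when each sample is compared with its control. Most of the ice melts near 0 °C, appearing as a steep signal at the end of the scan, well above the lipid peak.

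The aspirin-free samples should thus show a transition near the usual temperature. With increasing aspirin, the transition will move to lower temperature and broaden, clearly at pH 3 and to a smaller extent at pH 7.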